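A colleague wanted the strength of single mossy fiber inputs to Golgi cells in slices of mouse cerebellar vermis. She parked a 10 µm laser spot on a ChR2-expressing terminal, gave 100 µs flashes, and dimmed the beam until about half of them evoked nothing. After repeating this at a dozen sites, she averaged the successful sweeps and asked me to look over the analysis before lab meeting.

Her averages may be too low. Barely excited terminals can give late, jittery, miniature-sized successes, around 40% of the unitary current, so discarding failures does not help. She should raise pulse energy stepwise at every terminal and measure at the lowest level where success amplitude and failure rate have flattened and latency is short and steady. Isolation should come from the small spot: at that energy, shifting it about one diameter should abolish the response. Labs differ on this effect, so her own curves must show whether it applies.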